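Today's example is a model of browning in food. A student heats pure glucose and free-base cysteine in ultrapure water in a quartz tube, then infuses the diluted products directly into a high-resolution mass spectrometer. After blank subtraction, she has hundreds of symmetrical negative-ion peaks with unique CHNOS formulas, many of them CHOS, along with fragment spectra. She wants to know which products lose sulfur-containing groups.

She can assign fragments as subformulas of their precursors in the usual way. That practice becomes risky in mixtures of unknown elemental content, where a tidy CHOS peak may cover unresolved phosphorus, chlorine or fluorine ions. There, you would first compare measured mass differences with losses containing those elements. But look at what went into her tube. The ingredients supply only C, H, N, O and S, so her search already covers every element the products can contain. She should recalibrate, annotate the fragments and tabulate the sulfur losses, remembering that one formula may represent several isomers.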